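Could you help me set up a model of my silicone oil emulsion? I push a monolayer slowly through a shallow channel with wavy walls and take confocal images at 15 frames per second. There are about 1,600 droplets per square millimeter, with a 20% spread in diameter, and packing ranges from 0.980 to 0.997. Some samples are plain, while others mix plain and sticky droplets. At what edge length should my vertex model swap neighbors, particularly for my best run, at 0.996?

Try about 7 µm between junction centers for that run, then calibrate it against your movies.

The cutoff is ℓ = α√((1−φ)/ρ), for packing φ and number density ρ. Assuming that the water-filled junctions must meet gives α ≈ 2.0, or about 3 µm. Yet a contact can snap shut with roughly a junction width of flat film remaining, however gently you pump. The smaller cutoff would delay yielding, so I used a provisional α of 4.4. Your plain droplets may snap too, so do not attribute this to stickiness.

1. Begin with the images. For many swaps in both sample types, plot flat length, junction width and center separation against time, and mark where collapse accelerates. It may fit between two of your frames, so film faster and vary the flow too.
2. Remeasure φ at the equator for each movie. Your mixtures may compact along the channel, and packing can matter more than adhesion.
3. Triangulate droplet centers and calculate the area-averaged elongation tensor Q, giving each triangle magnitude ln(aspect ratio)/2 along its long axis.
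4. Obtain the reversible fraction f = (dQxx/dt)/Vxx, with Vxx the pure shear rate. Differentiate along the flow, and average top and bottom over time separately.
5. Set q = sign(Vxx)Qxx and fit f = 1 − 0.5 exp[(q−Q*)/λ]. Here Q* is the yield elongation and λ the width. Confirm that integrating dQxx/dt = fVxx returns your measured elongations.
6. Scan cutoffs in quasistatic simulations with your 20% spread and your channel's strain amplitude. Select the α that matches Q*(φ), and see whether it agrees with your imaged separations.

Keep ℓ√ρ below about 0.3. Your best run gives 0.28, but runs below φ ≈ 0.995 fall outside that range, so take their thresholds straight from images. Omit the yielding fit wherever droplets cannot relax as fast as they are sheared. Finally, 4.4 is model dependent and supported by only one emulsion system, so let your own calibration overrule it.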